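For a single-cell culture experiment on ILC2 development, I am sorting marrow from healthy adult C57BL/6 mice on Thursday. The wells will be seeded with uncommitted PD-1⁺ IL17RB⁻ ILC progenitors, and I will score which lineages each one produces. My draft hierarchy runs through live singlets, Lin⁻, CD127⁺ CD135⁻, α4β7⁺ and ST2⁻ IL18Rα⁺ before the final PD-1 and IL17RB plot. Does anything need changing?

Rejecting your α4β7 gate would be correcting a loss that this sort does not suffer. That gate causes trouble when the target is the late ILC2-committed precursor, because α4β7 wanes once IL17RB comes up. You are seeding PD-1⁺ IL17RB⁻ progenitors, which have not reached that point and still express α4β7 strongly.

Go ahead with the hierarchy as drafted. Position the boundaries using fluorescence-minus-one controls, check purity on a small bulk sort, and deposit one PD-1⁺ IL17RB⁻ cell into each well.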